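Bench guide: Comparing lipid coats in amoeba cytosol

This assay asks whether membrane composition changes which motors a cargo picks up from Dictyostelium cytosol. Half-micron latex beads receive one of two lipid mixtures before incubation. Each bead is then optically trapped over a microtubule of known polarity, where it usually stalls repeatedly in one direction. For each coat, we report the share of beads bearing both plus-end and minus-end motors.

Test every bead in several orientations before classifying it.

1. Log the first run of stalls as one trial, since only motors near the microtubule contributed.
2. Move the bead up into open buffer and cut the laser momentarily, letting thermal motion turn it.
3. Retrap that bead and return it to the same microtubule, so different motors can engage.
4. Continue until it has pulled both ways or pⁿ + (1−p)ⁿ, the risk of overlooking a motor, is below 5%. Here n counts active placements, and p is that coat's plus-end share of one-way first placements.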